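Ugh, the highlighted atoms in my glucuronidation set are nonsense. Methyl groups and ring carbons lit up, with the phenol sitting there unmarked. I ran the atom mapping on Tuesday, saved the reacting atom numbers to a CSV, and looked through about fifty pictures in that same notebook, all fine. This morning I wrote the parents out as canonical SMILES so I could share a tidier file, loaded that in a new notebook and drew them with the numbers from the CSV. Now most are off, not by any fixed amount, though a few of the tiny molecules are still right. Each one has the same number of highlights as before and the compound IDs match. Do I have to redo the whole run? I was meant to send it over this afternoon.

You almost certainly don't need to redo the run. Writing canonical SMILES reorders the atoms, so your saved indices now point to different atoms. Tiny molecules sometimes keep their order by chance.

Go back to the exact molecules you used on Tuesday, from the old notebook or by reloading the original input with the same preparation. If the indices came from the mapped reactions, take the parents from those. Draw a few to confirm that the phenols light up again.

Then, assuming RDKit, call Chem.MolToSmiles on each original molecule and read its _smilesAtomOutputOrder property, parsed as a list. This gives the old indices in their new order, so each new index is order.index(old_index). Clear any map numbers before writing, since they can affect the ordering, and save the new SMILES and indices together. If your CSV holds map numbers, convert those to indices first.

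Alternatively, new_mol.GetSubstructMatch(old_mol) gives the new index at each old position. Only remap if Tuesday's molecules can't be recovered.

Before sending, reload the file in a fresh notebook, check that the labelled atoms are nearly all O or N, and look at a dozen large molecules. Include a SMILES column with the reacting atoms tagged by map numbers, so the labels survive any future reordering.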